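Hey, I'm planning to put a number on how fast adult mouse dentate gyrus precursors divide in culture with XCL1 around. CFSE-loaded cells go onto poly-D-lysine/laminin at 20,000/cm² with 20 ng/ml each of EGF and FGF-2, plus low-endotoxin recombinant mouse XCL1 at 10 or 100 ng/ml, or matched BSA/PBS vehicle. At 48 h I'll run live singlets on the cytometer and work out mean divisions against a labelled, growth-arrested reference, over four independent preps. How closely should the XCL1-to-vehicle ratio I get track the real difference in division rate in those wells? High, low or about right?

On the face of it, your ratio should be about right. CFSE roughly halves with each division, the arrested reference tells you how bright an undivided cell is after the same dye loss, and both arms have the same 48 h in which to divide.

What could undo that is toxicity from the added protein. If it killed a sizeable share of cells, and preferentially the fast or slow dividers, the survivors would misrepresent the well. But 10 and 100 ng/ml XCL1 are only about 1 and 10 nM, ordinary concentrations for a chemokine in culture, and there is little reason to expect killing at that level. Your material is low in endotoxin, and the vehicle matches the carrier. You're also reading division history in individual live cells. Losing some cells at random would lower a cell count or an MTT signal, but would leave the dye content of the rest unchanged. A real bias would need substantial, selective death, and nothing here points to that.

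So the straightforward expectation holds, and the ratio should track the real difference with no built-in push high or low. Calculate divisions as log2 of reference fluorescence over sample fluorescence, divide each dose by its own prep's vehicle, and report the mean ratio and confidence interval across the four preps. A ratio of 1.2 would mean roughly 20% faster division, averaged over those 48 h.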